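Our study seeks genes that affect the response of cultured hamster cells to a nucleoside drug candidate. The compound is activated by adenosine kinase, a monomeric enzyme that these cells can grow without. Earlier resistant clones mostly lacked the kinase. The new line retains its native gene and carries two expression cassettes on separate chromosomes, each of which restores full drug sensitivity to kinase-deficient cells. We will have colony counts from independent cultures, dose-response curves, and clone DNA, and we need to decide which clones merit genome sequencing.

The analysis will treat kinase loss as recessive and the added cassettes as effective protection against it. That assumption is unsafe when a drug kills by activating an oligomer. There, one assembly-defective variant can capture normal subunits, and the level of resistance depends on the mutated locus's share of expression during treatment. Adenosine kinase works as a monomer, and either cassette sensitizes cells in the presence of drug, so one damaged copy should leave a cell sensitive.

1. We will calculate each culture's resistance frequency as colonies divided by the product of cells seeded and drug-free plating efficiency. We will report the median and range for both lines, because early mutations can inflate individual cultures. Cultures without colonies will be reported as below the detection limit.

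2. We will estimate independent loss of all kinase sources by multiplying their individual loss frequencies. This is a lower bound, since a shared event could silence both cassettes.

3. We will size the main selection from a pilot of the new line. Cells required will equal the desired clone count divided by the product of resistance frequency and plating efficiency. We expect to need more cells than with the parent.

4. We will retest clones after drug-free passage and compare their dose-response curves with that of the starting line. Stable intermediate and high resistance will both qualify for follow-up.

5. We will confirm cassette retention and kinase activity as routine quality control. Clones lacking activity will be classed under the known mechanism. A mutation in just one copy will not exclude a clone, because it would not explain resistance.

6. We will sequence the remaining clones alongside the starting line, rank genes altered in independent cultures, and recreate leading mutations to test causation.

No protein-mixing experiments or matching of expression across loci are planned, because this enzyme has no subunit assembly for a variant to disrupt.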